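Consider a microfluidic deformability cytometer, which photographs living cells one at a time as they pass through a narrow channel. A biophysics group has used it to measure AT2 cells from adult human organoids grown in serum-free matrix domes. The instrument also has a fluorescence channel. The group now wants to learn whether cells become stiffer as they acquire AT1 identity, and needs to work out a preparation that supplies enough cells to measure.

Usable cells equal cells grown, times the AGER-positive fraction, times the fraction of those released alive and single. Withdrawing Wnt activators and growth factors during LATS inhibition favors the middle term, but can shrink both others by producing small, unhealthy, tightly packed organoids. Since AGER induction survives without withdrawal, it follows that the inhibitor belongs in complete expansion medium. Treat for seven days, then digest in TrypLE, inspecting every four minutes for up to thirty. Identify the largely transitional AT1-like cells within the mixture by AGER. The gain is unquantified, so measure the product in spare domes.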